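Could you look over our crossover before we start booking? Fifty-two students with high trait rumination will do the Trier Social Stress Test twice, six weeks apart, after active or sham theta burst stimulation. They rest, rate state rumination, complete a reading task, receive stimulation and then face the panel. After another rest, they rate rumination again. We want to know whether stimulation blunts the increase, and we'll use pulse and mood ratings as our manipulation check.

Add a rumination rating immediately before the stressor, and keep the resting one. At the second visit, expect only a few percent of students to rise reliably above that early baseline, even if pulse and negative mood climb. Perhaps a third will finish reliably below it. However, scores can drop before the stressor starts, hiding a subsequent rise. Compare post-stress rumination with both baselines, visit by visit, before calling the response absent or reversed. That early drop is unconfirmed for second visits alone, so look for it in your own ratings.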